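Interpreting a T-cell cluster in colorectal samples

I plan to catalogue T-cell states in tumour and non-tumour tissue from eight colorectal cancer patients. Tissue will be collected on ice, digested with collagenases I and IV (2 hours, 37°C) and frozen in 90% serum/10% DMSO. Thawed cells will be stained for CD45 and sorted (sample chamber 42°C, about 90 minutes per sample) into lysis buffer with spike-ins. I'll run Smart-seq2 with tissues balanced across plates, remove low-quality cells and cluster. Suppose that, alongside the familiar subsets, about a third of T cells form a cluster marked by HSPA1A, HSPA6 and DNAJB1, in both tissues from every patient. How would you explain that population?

I recognise HSPA1A, HSPA6 and DNAJB1 as an acute heat-shock programme, with HSPA6 barely expressed in unstressed cells. Its presence in both tissues from every patient makes me look for something all the samples went through.

Two hours in collagenase at 37°C can induce stress transcripts, including FOS, JUN and some heat-shock genes, so digestion may contribute. Freezing, DMSO and thawing could add stress, although cells transcribe little while cold. Then I reach the sample chamber, where live cells sit at 42°C for up to 90 minutes. That is a standard way to induce heat shock deliberately. HSF1 activates within minutes, and these transcripts can rise tens of times or more within an hour, easily enough to drive clustering. Brief passage through the nozzle just before lysis leaves too little time to matter.

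Why would only a third respond so strongly? Cells sorted early have had little heating, and cells differ in responsiveness. Quality filters can pass them because their RNA is intact, while spike-ins and balanced plates cannot undo a response that precedes lysis.

I would explain the cluster as a handling artefact, most likely caused by the 42°C chamber, and would not catalogue it as a tissue T-cell state. I expect it to contain several familiar subsets and to grow with sort order. I would check whether 42°C is a mistake for 4°C, chill the chamber, and compare split aliquots at both temperatures. The cluster should shrink sharply in the cold. Any remainder needs checking against cold-dissociated or directly fixed tissue before I would believe it existed in the patient.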